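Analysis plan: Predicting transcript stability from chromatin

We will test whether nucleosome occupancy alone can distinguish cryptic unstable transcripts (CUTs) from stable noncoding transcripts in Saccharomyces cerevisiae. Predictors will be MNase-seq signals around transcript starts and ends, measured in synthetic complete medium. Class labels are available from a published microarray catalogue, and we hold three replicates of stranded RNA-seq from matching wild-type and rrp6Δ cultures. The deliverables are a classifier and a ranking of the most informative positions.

Labels will be verified before training. Stable transcripts mislabelled as CUTs would bring their 3′ nucleosome depletion into the CUT class, making a useful predictor look weak. Cross-validation against the same labels would not expose the error.

After scaling RNA coverage to ten million mapped reads and averaging replicates, we will calculate (mutant + 1)/(wild type + 1) along each catalogued CUT. Sustained elevation of about twofold or more will count as confirmation. Remaining entries will be recorded as unresponsive if adequately covered and undecided otherwise. Neither group will be relabelled as stable, since other nucleases may degrade them.

We will then compare mean occupancy for all, confirmed and unconfirmed entries in unscaled 500 bp windows at each end, alongside stable noncoding transcripts and coding genes. Features concentrated in unconfirmed entries will not be reported as CUT signatures. Prior evidence for a 3′ difference is limited, so these plots will serve as our own check.

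Only confirmed entries will be used as CUT examples. We will repeat the ranking at 1.5-fold and 2.5-fold cutoffs to assess its robustness.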